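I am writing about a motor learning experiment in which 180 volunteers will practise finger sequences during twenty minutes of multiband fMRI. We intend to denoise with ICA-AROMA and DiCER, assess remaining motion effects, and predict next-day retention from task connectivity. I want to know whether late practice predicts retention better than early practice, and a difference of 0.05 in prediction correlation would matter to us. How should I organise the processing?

Run everything from ICA-AROMA onward three times initially, with resources set aside for about ten. In healthy people's short, single-band resting scans, non-aggressive ICA-AROMA yields different components on each run, which changes group motion measures and prediction accuracy. Adding DiCER makes the spread larger. Stability in long multiband task scans is unsettled, so a single run cannot tell you whether a 0.05 advantage would survive reprocessing.

Leave earlier preprocessing, exclusions and validation splits identical. Give each pass different random starts and verify that the decompositions differ. Keep the passes separate through regression, DiCER, filtering and connectivity estimation. In each, compute early and late prediction accuracy and their difference. Correlate every edge with mean framewise displacement across volunteers too, summarising the mean and distance dependence. Also put one saved ICA-AROMA output through DiCER twice, as disagreement would mean that DiCER needs repetition even without ICA.

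Unless the three passes vary by far less than your 0.05, continue to about ten, and report the late-minus-early difference and all other outcomes as means with ranges.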